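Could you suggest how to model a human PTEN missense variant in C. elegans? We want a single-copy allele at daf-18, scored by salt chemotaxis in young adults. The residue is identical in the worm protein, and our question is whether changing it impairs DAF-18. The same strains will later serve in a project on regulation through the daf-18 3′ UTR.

Modelling a human variant can mean asking worm control sequences to express a foreign cDNA. Such a replacement may be transcribed and still do nothing, possibly because it yields too little protein. Human PTEN between the daf-18 promoter and 3′ UTR behaves like a null, although it rescues in a layout with GFP::T2A, the unc-54 3′ UTR and a retained selection cassette.

Your question needs no foreign cDNA, since the residue is already in the worm protein, and your later project needs the native UTR. Make an ordinary CRISPR point edit in daf-18, confirm it by sequencing, and assay it beside wild type and a null on the same day.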